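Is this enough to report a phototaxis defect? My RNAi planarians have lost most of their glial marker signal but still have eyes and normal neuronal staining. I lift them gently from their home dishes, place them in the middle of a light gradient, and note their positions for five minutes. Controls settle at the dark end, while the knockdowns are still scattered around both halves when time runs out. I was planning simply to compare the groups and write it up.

Yes, go ahead with that comparison. Gentle handling can mislead when glia-depleted worms look nearly normal at rest, since their difficulty may emerge only after about 20 minutes of shaking under direct light. Yours already fail straight from their home dishes, so such a challenge would add little. Compare positions between groups, allowing for repeated readings and batches, and include the animals that never arrive. Report impaired phototaxis after the knockdown, bearing in mind that this alone does not establish glial loss as the cause.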